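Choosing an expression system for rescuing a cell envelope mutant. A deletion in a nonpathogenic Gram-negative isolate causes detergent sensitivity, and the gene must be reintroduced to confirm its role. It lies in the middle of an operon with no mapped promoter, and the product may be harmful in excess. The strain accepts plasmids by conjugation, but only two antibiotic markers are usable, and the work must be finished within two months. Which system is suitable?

I would use mini-Tn7 carrying the gene under lacIq and Ptac. It can be delivered by conjugation, needs one marker, and usually inserts as a single copy downstream of glmS, limiting overexpression. Allow three to four weeks.

- Clone the coding sequence with a ribosome binding site, mate it in with the transposase helper, and confirm insertion by PCR. A DAP-requiring donor spares your second marker.
- Test detergent sensitivity at 0, 10, 100 and 1,000 µM IPTG alongside the parent and the mutant with empty vector. Leaky expression alone may rescue.
- Build a pBBR1 version in parallel in case integration fails. If basal expression is toxic, switch to a tighter rhamnose promoter. Give the empty-vector mutant rhamnose too, since a sugar inducer might itself mask a defect in sugar or polysaccharide metabolism.

If rescue fails, check downstream transcription by RT-qPCR, because a polar deletion could be causing the sensitivity.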